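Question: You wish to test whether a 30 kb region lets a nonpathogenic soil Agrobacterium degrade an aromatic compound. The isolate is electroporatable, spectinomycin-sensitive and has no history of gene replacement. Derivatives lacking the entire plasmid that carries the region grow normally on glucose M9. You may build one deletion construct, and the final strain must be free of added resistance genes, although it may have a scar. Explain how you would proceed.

Model answer: So large a deletion raises the fear of removing something essential, but the whole plasmid is dispensable. The greater uncertainty is that a single attempt must succeed in a host with no record of the required recombination. Methods that supply DNA only fleetingly depend on a prompt first exchange, and selection cannot create that event where it is missing.

The conventional suicide vector is such a method. It serves well in some Agrobacterium strains and gives no crossovers in others, for reasons still unknown. Here it could consume the only construct and leave the region untested, however many colonies were picked and however stringent the counterselection.

A replicating donor is the better bet, though its yield cannot be predicted. Clone 1 kb arms into a pVS1 vector whose backbone carries sacB and eforRed. Between the arms, insert spectinomycin resistance and sfGFP, together enclosed by directly repeated FRT sites. Electroporate, and select on 100 µg/mL spectinomycin for three days at 28°C. Resistance at this stage shows only that the plasmid is present.

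Next, grow about eight colonies separately overnight without antibiotics, and plate on glucose M9 with spectinomycin and 10% sucrose. Restreak green colonies that lack red, and establish replacement by PCR from beyond both arms. Finally, excise the cassette with an unstable Flp plasmid, grow without selection, and replica-plate to verify that this plasmid has gone too.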